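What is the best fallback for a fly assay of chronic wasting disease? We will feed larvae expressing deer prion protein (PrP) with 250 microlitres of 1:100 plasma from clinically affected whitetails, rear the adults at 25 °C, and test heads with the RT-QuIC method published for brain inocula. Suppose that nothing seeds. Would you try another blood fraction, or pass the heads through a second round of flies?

Both options keep a detector whose credentials come from another tissue. If a new specimen doesn't produce what that detector measures, reworking the specimen can yield a string of negatives that all share one blind spot.

Neither changing fraction nor a second passage rescues seeding from blood in these flies. Its prions may be too scarce or propagate in another way. You would spend months and might wrongly decide that nothing had been transmitted.

Watch the flies themselves. Brain gives both seeding and illness, but blood still gives faster climbing decline and earlier death. Run PrP and driver-matched non-PrP flies with your samples, buffer, and matched plasma from known infected and uninfected deer. Tap down three groups of 15 mated females at successive ages, calculate (N + top − bottom)/(2N) from the total and the counts in fixed zones, and fit each vial's slope. A significantly steeper fall than with uninfected plasma, in PrP flies only, is a presumptive positive, strengthened by shorter survival. The evidence covers few donors, so confirm in donor material, but never cancel the call because fly heads fail to seed.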